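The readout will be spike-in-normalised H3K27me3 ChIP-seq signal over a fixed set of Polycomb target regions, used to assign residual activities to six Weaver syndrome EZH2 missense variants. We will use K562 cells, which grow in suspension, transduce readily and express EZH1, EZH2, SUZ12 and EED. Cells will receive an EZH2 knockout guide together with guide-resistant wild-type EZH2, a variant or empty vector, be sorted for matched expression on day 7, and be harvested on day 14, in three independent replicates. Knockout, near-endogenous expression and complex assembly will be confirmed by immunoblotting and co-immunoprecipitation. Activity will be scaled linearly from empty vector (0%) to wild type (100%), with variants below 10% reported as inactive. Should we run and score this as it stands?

So the ChIP signal is the H3K27me3 standing at those regions on day 14, whichever enzyme put it there. Could some be left over from before the knockout? With roughly daily divisions, even a week dilutes old histones about a hundredfold, so that should be small. The spike-in handles global loss, and the blots and co-immunoprecipitation cover unstable or unassembled protein.

But these cells also express EZH1, which writes the same mark, and Polycomb targets are where I'd expect it to persist. Subtracting empty vector deals with that only if EZH1 contributes equally in every arm. Would it? With empty vector, EZH1 has SUZ12 and EED to itself. Add an EZH2 variant that assembles, and it competes for those partners and for sites on chromatin. A dead variant could therefore land below empty vector, and a weakly active one could merely replace the methylation it displaced.

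Is that enough to matter? Suppose wild type gives 100 raw units, empty vector 25, and a dead protein 5. A variant giving 28 scores 4% on our scale and gets called inactive, although it restores about 24% of the range above the dead protein. Those numbers are only illustrative, but none of our checks would detect the problem, and confirming assembly just shows that the variant can compete.

Removing EZH1 would eliminate the competition, but it means another edit and possibly less healthy cells. A zero that occupies the complex as the variants do costs only one more construct.

So I wouldn't run it quite as it stands. Add a catalytically dead, assembly-competent EZH2 at matched expression to every replicate and make that 0%, keeping empty vector to show any displacement. Then report the scores as H3K27me3 restored in cells, since occupancy need not track catalytic rate linearly.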